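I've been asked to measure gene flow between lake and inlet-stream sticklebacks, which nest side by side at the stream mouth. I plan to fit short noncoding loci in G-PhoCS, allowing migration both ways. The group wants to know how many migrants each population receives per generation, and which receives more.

Above roughly one migrant per generation, G-PhoCS runs on identical data disagree about amount and direction. That happens in Heliconius and simulated pairs, and I can't assume sticklebacks escape it. So I'll start with three differently seeded runs, convert each using Nm(lake to stream) = M(lake to stream) × θ(stream) / 4, and do likewise for the reverse. M is the scaled migration rate and θ the scaled population size. Consistent low values I can report normally. High values need agreement, plus matched simulations that recover one-way flow without inventing asymmetry from equal flow. Otherwise I'll write "high gene flow, precise amount and direction unresolved."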